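Dear colleague,

Have you ever wondered what else a reagent does while it's doing what you asked? Chemists use hydrochloric acid to dissolve certain drug-like molecules for reduction with hydrogen. Some of the product can emerge carrying a chlorine atom, by an unknown mechanism, although the acid was only there to help it dissolve.

Biochemists, for their part, reload the enzyme SOD1 with copper and zinc, and can oxidize its cysteines along the way. Metal content and activity look perfect, so its failure to aggregate is attributed to the metals, though oxidation may contribute. Both procedures appear to succeed while delivering altered material.

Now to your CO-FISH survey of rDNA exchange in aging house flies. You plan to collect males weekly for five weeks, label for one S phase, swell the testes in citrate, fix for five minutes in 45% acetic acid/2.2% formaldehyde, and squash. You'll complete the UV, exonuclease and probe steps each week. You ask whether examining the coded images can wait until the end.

You too are trusting a reactive mixture to do a single job, and any side product will travel on as though it were the intended material. Your chromosomes may spread beautifully, just as SOD1 works beautifully, while carrying damage that lets the wrong strand be digested. The resulting signal could imitate or obscure exchanges, and you would learn this with the whole cohort spent.

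In Drosophila testes, even a short fixation in 45% acid can yield signal without BrdU, probably through DNA breaks. That is grounds for suspicion in house flies, so schedule a trial run first. Use 13% acetic acid/4% formaldehyde for 4–5 minutes, include unlabeled males, and examine those slides immediately. They should be essentially dark. If they aren't, test lower acid concentrations. Once you have dark controls and readable spreads, start the cohort with that fixative, and blind scoring can wait until week five.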